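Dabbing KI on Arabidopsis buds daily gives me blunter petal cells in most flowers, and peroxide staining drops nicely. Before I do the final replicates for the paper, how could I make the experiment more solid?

The most valuable addition is a superoxide stain. Repeated KI can raise superoxide in mature petals as peroxide falls, so the blunting could reflect either change. This doesn't hold in every tissue, so check at your dose and schedule. Stain sibling stage 14 petals with 40 µM dihydroethidium for 30 minutes, setting the gain on KI petals to avoid saturation. Include mock and a 5 mM n-propyl gallate treatment, which should lower the signal. If superoxide rises, report both changes and describe a shift in ROS balance.

Iodide, salt or daily handling could also change the cells. I'd pilot the stain and the first three items below, then build what works into the final replicates.

1. Match the controls. Compare KI with equimolar KCl and vehicle alone, using the same wetting agent and dabbing, and keep some buds untouched. Use separate plants for each treatment because iodide can move.

2. Try a rescue. Apply H2O2 a few hours after KI, piloting roughly 0.1, 1 and 10 mM, with peroxide alone alongside. Don't premix them, as they react. Restored cones would be persuasive, although failure is ambiguous because excess peroxide can also disturb shape.

3. Lower peroxide another way. Dimethylthiourea is a reasonable second scavenger, starting around 1 to 5 mM. A catalase overexpressor or an rboh mutant would be stronger support if you can get one readily. Use both stains here and in the rescue, since superoxide may shift too.

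4. Run three KI doses around your current one. Look for blunting that tracks the staining while petal size and fertility stay normal. Make the KI fresh and keep it dark.

5. Fix the stages. Mark the pedicels of buds at a defined starting stage and score them when fully open, around stage 14. Differences in starting age may explain the flowers that don't respond. Measure peroxide while the cones are forming, ideally with a second method such as roGFP2-Orp1, because iodide can interfere with peroxidase-dependent stains.

6. Measure shape blind. Take side views from the same part of the adaxial blade and record cone angle, height and base width. Avoid pressing the coverslip down, as that flattens the tips.

For the final set, I'd use six to eight plants per treatment, two or three flowers per plant and about 20 cells per petal, across three independent sowings. Randomise tray positions, include the nonresponding flowers, and analyse plant means with sowing as a block.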